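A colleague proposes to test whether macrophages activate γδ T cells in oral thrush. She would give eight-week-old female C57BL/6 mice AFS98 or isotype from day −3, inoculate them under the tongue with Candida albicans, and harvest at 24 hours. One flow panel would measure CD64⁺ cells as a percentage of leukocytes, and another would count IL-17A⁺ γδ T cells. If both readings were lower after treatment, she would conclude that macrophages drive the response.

Both readings could fall without her conclusion being right. This treatment depletes Langerin⁺ dendritic cells in the infected tongue, while Langerin⁻ macrophage-like cells, monocytes and neutrophils show no clear decrease. CD64 cannot settle which cell was lost, because Langerin⁺ cells in uninfected tongues are CD64-high even though they express the dendritic cell factor Zbtb46. She should expect fewer IL-17A⁺ γδ T cells, probably through loss of dendritic cell IL-1β, IL-6 and IL-23, although lost or impaired macrophages could also be responsible.

The plan needs these revisions.

1. Make Langerin⁺ cell loss the criterion for successful treatment. The reference must be the infected isotype group, as infection alone reduces these cells.
2. Keep the schedule, using 2 mg of intraperitoneal AFS98 on day −3, then 0.5 mg on each of days −1 and 0.
3. Remove the tongue muscle and mince the remaining tissue. Incubate with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I at 37°C for 45 minutes, and use no density gradient.
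4. Replace the CD64 gate with live CD45⁺CD11c⁺MHCII⁺ cells plotted by Langerin and CD11b. EpCAM is a suitable substitute for Langerin if she sorts.
5. Break each Langerin⁻ subset into Ly6C⁺CCR2⁺ recruits and Ly6C⁻CCR2⁻ estimated residents, since an influx could disguise a resident decline.
6. Add uninfected animals with and without AFS98, because recruits that lose those markers would be scored as residents.
7. Report each population as cells per tongue. With counting beads, this is cell events × (beads added ÷ bead events) ÷ the fraction of the digest stained.

A fall in both residents and Langerin⁺ cells would mean broad depletion. Stable residents alongside fewer Langerin⁺ cells would mean depletion that is selective within the gate. Because cell numbers say nothing about function, she should proceed with the revised design and add a Langerin-specific depletion before assigning the γδ response to those dendritic cells alone.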